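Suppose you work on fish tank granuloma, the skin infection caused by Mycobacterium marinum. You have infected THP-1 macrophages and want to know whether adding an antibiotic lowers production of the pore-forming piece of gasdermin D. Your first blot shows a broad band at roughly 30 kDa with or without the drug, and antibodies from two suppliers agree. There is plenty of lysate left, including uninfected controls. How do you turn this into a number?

Put a lysate containing the genuine fragment on the same gel, and measure only the band that travels with it. To make that lysate, prime differentiated THP-1 cells for four hours with 100 ng/mL LPS and add 20 µM nigericin for half an hour.

Here is why you bother. Mycobacterial infection can leave two gasdermin D bands at 30–32 kDa. Your ladder cannot say which is the right one, and both antibodies may recognize both. If the antibiotic lowered one while the other rose, a box around the pair could show no change at all.

So spread them out on a 12% Bis-Tris gel and keep the exposure brief. The upper band is the likely match, but that expectation rests on little evidence, so let your reference decide. If you cannot tell, mix reference and sample in one lane and see which band strengthens. Divide that band by actin, then compare cultures with and without antibiotic. Record the other band as unassigned, because we do not know whether it is active.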